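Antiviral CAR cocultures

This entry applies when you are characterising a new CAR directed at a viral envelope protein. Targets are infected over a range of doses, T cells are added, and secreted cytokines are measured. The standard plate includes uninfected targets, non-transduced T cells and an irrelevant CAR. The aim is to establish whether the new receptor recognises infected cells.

An envelope antigen is also displayed on free virions, so rising cytokines may simply follow particle numbers.

1. Culture 50,000 T cells for 24 hours with purified virions (zero and 0.5–8 infectious units per cell) and no targets. This exposes direct activation, which the standard controls miss.
2. Include both control T cell populations and anti-CD3/CD28, to establish specificity and responsiveness.
3. Require independent evidence, such as surface staining plus specific lysis, before claiming infected-cell recognition, because cytokines do not reveal which source triggered the CAR.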